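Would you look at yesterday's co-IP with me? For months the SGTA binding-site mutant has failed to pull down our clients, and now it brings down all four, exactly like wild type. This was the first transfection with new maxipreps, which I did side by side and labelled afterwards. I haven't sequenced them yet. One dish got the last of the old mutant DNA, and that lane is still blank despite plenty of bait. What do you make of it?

Your new mutant maxiprep is most likely wild-type DNA, through a labelling mix-up or the wrong starter culture. The old DNA is the telling control: in the same experiment it made plenty of bait and still bound nothing, so the change follows the prep. Your months of earlier results aren't in doubt on this evidence.

Send both new preps for sequencing before transfecting again. Whole-plasmid sequencing usually takes a day or two and also checks the tag and backbone, although Sanger across the mutation will answer the main question. If the mutation creates or removes a restriction site, a digest will tell you today.

If yesterday's wild-type lane also used a new prep and bound normally, a simple reciprocal swap doesn't fit, because that lane should have gone blank. In that case, expect wild type in both tubes. The next possibility is a mixed prep, so look for double peaks at the mutated codons or ask for the raw reads. Binding at full wild-type strength would usually need substantial contamination. If the prep is clean mutant, suspect a tube mix-up during transfection or the IP, and repeat with the verified DNA alongside wild type.

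Don't throw away the empty tube of old mutant DNA. Rinse it with 5 to 10 µl of water or TE and transform competent cells with that, since a trace is usually enough. A glycerol stock or the original miniprep would do as well. Pick single colonies, sequence them, and grow the new maxiprep from a confirmed one. Do this even if the current prep is only partly contaminated, and remake the mutation only if no source can be recovered.

Set aside yesterday's new mutant lane and anything else transfected with those preps until you have the sequences. Next time, label flasks, columns and tubes before starting, and bank a glycerol stock of each verified clone.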